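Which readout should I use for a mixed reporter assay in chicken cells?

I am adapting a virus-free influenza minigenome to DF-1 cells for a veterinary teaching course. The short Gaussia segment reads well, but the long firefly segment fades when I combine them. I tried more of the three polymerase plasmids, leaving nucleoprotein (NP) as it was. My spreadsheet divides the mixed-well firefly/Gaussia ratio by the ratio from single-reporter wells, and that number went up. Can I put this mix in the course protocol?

Compare raw firefly in the mixed wells before and after the change. Unless that reading rose reproducibly, you have not rescued it.

Your number is R = (F together / G together) / (F alone / G alone), with F for firefly and G for Gaussia. It describes balance, and it can increase because F alone fell. Adding polymerase without NP can depress both reporters, especially the longer one, while R looks better. Divide each of the four readings by its baseline value to see what moved, and check that firefly is clear of background.

Next, run baseline, extra NP, extra polymerase and both together, with empty vector keeping total DNA equal. Include separate and mixed reporters throughout. Your best starting bet is to scale all four support plasmids proportionally, even if NP alone does nothing, since it may become scarce once polymerase rises.

That explanation is unproven, and behaviour in human cells may not carry over to DF-1. Replicate the comparison before writing expected signals into your protocol.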